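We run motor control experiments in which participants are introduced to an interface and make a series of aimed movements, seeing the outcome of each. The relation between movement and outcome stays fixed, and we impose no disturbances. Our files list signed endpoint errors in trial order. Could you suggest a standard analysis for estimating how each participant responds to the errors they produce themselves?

Such a series usually holds two phases: a run of large, one-sided errors while the interface is learned, followed by scatter around a stable level. Only the second answers your question. Pooling them makes the rate depend on how wrong the participant's first guess was, and a constant-rate state-space fit does not automatically avoid this.

Locate the stable phase separately for everyone. Beginning with the ten final trials, estimate mean error by intercept-only bisquare regression and note its 95% interval width, 2·t(0.975, n−1) times the standard error for n trials. Grow the sample backward, trial by trial, to the start. Stable trials tend to shrink the interval and learning trials enlarge it, so retain the sample where it is smallest.

There, robustly regress error change on current error with an intercept. Give the negated slope, its interval, and the trial range. Read it against shuffled errors, because pure noise scores about one.

The selection rule rests mostly on simulations. Confirm that the retained errors hover around zero and that dropping the first few changes little.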